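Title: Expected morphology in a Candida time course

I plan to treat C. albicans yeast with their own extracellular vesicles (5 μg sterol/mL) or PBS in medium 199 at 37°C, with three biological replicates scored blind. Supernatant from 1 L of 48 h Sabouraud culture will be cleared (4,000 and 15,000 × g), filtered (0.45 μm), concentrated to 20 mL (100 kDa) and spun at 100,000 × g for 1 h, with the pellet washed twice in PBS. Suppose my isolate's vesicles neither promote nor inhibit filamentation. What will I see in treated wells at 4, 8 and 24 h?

The readout is cell shape, which responds to temperature, pH, cell density and signalling molecules. Medium 199 at 37°C and its usual near-neutral pH strongly induces hyphae, so with inactive vesicles, something else in the preparation would have to override that stimulus.

The main candidate is free farnesol or another metabolite from the dense 48 h culture. However, small free molecules pass through a 100 kDa membrane without being concentrated. If pelleting and each of the two washes leave roughly 2% of the liquid behind, they are diluted about 100,000-fold before dosing. Even tens of micromolar farnesol would fall below a nanomolar, far short of the micromolar levels needed for inhibition. Farnesol dissolved in vesicle membranes could survive washing, but that is vesicle cargo, which is inactive here by assumption.

Treated wells should therefore look like the PBS wells. At an ordinary low inoculum, most cells will have germ tubes or short hyphae at 4 h, followed by longer, branching and clumping hyphae at 8 h. By 24 h there should be a tangled mycelium with some pseudohyphae and newly budded yeast, to a similar extent in both groups.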